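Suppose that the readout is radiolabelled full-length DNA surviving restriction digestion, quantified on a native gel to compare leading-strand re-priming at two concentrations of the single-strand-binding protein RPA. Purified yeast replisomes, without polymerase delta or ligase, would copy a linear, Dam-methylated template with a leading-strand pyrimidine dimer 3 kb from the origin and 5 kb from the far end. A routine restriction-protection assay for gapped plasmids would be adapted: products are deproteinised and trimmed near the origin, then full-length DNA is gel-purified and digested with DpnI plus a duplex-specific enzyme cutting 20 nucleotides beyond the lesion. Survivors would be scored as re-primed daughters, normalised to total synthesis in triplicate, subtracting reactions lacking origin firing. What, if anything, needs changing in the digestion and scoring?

A surviving band registers labelled DNA that migrates at full length and escapes both enzymes. DpnI removes fully methylated template labelled by repair synthesis, and the reactions without origin firing cover the remaining replication-independent label. Resistance to the second enzyme shows only that its site is not duplex.

A re-primed daughter should qualify, since its gap begins at the lesion. Re-priming within 20 nucleotides could restore the site and be missed, but that window is small compared with the DNA exposed by continued unwinding.

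Other products could also qualify. If the helicase runs to the end without re-priming, the daughter has 3 kb of duplex and a resistant 5 kb single-stranded tail. Gel purification should deplete it, although its mobility does not guarantee exclusion.

The lagging-strand sister is harder to exclude. It is labelled, hemimethylated and roughly full length. Missing ligase alone would leave nicks, which would seldom prevent cutting, but without polymerase delta, Okazaki fragments may remain incomplete. Any gap covering the site would protect this daughter without leading-strand re-priming. Because RPA affects priming and extension by polymerase alpha, such gaps could differ in frequency between the two concentrations and mimic or mask the effect sought. Neither normalisation nor the planned subtraction removes them.

A lesion-free template would reveal this background, but subtracting it assumes that normal and uncoupled forks leave the same lagging-strand gaps. The distinguishing feature of re-priming is instead nascent leading-strand DNA beyond the lesion, which neither impostor contains.

The digestion can therefore stay, but the scoring should change. Denature the survivors, hybridise them to excess immobilised single-stranded DNA matching the damaged template strand downstream of the lesion, and score captured label relative to total synthesis. Process a lesion-free template at each RPA concentration to confirm that lagging-strand survivors give negligible signal.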